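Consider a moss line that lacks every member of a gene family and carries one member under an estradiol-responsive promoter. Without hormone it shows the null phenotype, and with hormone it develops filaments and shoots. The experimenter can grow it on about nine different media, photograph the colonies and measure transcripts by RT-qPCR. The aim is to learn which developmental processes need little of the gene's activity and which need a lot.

The design follows from how a dose becomes a phenotype. Let A(d) be the activity at dose d, and suppose that a process appears once A passes its threshold. While A rises with d, the order of appearance gives the order of requirements, even if the curve is unknown.

Two processes can be separated only if a tested dose falls between their thresholds. With XVE/LexA in moss, all the thresholds can lie below 1 nM and only twofold apart. A series of 0, 1, 10 and 100 nM then separates none of them. This leads to the following steps.

1. Sample densely at the bottom, using 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM β-estradiol. The evidence for this window is narrow, so recentre in twofold steps for each gene and insertion site.

2. Spend the last two plates on 5 nM and 1 µM, because A saturates early in some lines and keeps rising in others. If 1 µM adds expression or rescue, titrate from 1 nM to 1 µM.

3. Establish the baseline. Preculture on estradiol if null tissue yields no protoplasts, regenerate for two days, and transfer to the series. Solvent-only colonies must revert to null, and wild type must be unaffected by the doses.

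4. Read thresholds from phenotypes, since low transcript levels can be lost in RT-qPCR noise. Score cell shape, subapical cell length and caulonemata at five days. Move colonies to ammonium-free medium at unchanged doses and score gametophores at four weeks, adding liquid cultures if possible.

5. Because one gene replaces several, calculate the fraction restored as F = transgene transcripts / summed wild-type transcripts of the family. F can plateau below one, or overshoot enough to disrupt growth, so measure it before blaming weak induction.

6. Cross-check against partial knockouts, and report a rank order by dose, since doubling d need not double A.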